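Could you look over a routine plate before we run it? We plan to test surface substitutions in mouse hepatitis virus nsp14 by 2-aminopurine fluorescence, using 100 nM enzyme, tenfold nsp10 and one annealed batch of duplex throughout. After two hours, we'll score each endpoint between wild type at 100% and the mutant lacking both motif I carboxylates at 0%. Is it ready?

Uneven annealing would be the usual worry, but a single duplex batch gives every well the same substrate. I'd look instead at the bottom of your scale, which rests on a prediction about a mutation. An enzyme presumed dead may merely be slow, and slow enzymes make substantial product when they are abundant and left long enough.

If your motif I mutant does that, its product gets subtracted from everything. Partly active variants could score zero, and a surface substitution that is more disabling would fall below zero. Meanwhile, moderately impaired variants could catch up with wild type by the endpoint.

For your protein this is only a suspicion. It reads flat by FRET, but so can the SARS-CoV-2 equivalent, D90A/E92A, which can nevertheless give a slow, nsp10-dependent rise with 2-aminopurine. Labs differ over that mutant and the reason is unknown, so neither outcome can be assumed for yours.

Please run a two-hour pilot first, with enzyme-free substrate as zero. Using separately purified proteins at the planned concentrations, test nsp10 by itself, the motif I mutant by itself, and the two combined. Comparable activity in a single component suggests an RNase contaminant. Activity that emerges on combining them supports residual catalysis, though it cannot exclude wild-type carryover. Check the same material by FRET or gel, then rank all the variants, this one included, by any lag and the following slope per unit enzyme.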